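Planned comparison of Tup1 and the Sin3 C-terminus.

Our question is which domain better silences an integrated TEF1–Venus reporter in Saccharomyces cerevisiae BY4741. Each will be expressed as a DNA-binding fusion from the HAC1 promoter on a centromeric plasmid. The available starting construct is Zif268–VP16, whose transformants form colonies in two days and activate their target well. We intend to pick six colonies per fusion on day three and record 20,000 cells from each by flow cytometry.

Both domains will be mounted on TetR, with four tet operators added to the reporter promoter. Reusing Zif268 could leave nothing to pick on day three, despite the healthy activator and modest promoter. Its corepressor fusions can stall growth, apparently by repressing vital genes at chance matches to its nine-base site. TetR needs a much longer site and supports normal growth with either domain. Because support for this is qualitative, we will record colony appearance beside an empty vector. We will then rank the domains against the operator-bearing reporter without repressor.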